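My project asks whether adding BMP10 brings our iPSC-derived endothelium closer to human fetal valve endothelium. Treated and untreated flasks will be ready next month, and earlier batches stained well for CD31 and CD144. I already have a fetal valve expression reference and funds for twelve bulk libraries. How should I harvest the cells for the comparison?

Most people would sequence every CD31+ CD144+ cell, but that includes vascular endothelium, which pulls the profile away from your reference however good the valve cells are.

Instead, live-sort each flask with extracellular-epitope antibodies. Sequence the CD144+ LEPR+ CLDN5− fraction, where valve and chamber endocardium fall. Gate out CLDN5+ vascular cells, counting them in case BMP10 shifts their abundance. Resist swapping LEPR for NPR3, because valve endothelium is NPR3-negative and would be lost.

This strategy has a short track record, so confirm separation on your line by qPCR before paying for libraries.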